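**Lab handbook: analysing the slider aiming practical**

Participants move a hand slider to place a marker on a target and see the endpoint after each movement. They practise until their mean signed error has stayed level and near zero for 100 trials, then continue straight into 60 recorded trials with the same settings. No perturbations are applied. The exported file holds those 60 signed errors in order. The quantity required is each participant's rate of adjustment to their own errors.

Errors made while learning a mapping are large and share a sign, which lowers the fitted rate and calls for isolating the steady state. Here, performance had already levelled off before recording, so analyse the block as usual.

1. Keep all 60 trials, because trimming would only cost precision.
2. Fit e[t+1] − e[t] = b0 + b1·e[t] robustly, so stray slips have little influence.
3. Report −b1 with its confidence interval to show the uncertainty.
4. Compare it with shuffled errors, because independent noise gives about one without any correction.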